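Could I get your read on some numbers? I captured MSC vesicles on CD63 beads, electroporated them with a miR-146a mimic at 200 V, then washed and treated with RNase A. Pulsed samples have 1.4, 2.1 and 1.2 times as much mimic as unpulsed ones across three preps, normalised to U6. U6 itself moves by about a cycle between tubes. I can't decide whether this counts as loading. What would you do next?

I wouldn't call it loading yet, but background could be hiding some. Mimic sticks to antibody beads and partly survives washing and RNase A, pushing your ratio towards one. Also, one cycle of U6 is a twofold change, as large as your whole effect, and U6 is scarce in vesicles and may shift with bead loss or pulsing. Look at the raw miR-146a Cts first. If pulsed and unpulsed overlap, the ratios probably come from U6.

Next, I'd block the washed vesicle-beads with 25 µg/mL poly(A) RNA in electroporation buffer for 5 minutes at room temperature before adding mimic. Leave it in, checking compatibility if your assay uses poly(A) tailing. Split one prep into these conditions in triplicate, with equal beads and mimic:

- Unpulsed vesicles with mimic give the background from sticking and incomplete digestion. Include an unblocked set, since the benefit may vary with bead type.
- Pulsed vesicles with mimic are your test. Compare 1 and 3 kV/cm (200 and 600 V in 0.2 cm cuvettes, double for 0.4 cm), as the higher field may load more. Keep pulses short and test buffer alone for arcing.
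- Beads pulsed with mimic but no vesicles reveal RNase-resistant aggregates from aluminium electrodes, though bare beads overestimate sticking.
- Pulsed vesicles with mimic, digested in 1% Triton X-100, show whether protection depends on a membrane.
- Vesicles pulsed without mimic give the endogenous miR-146a, which MSC vesicles do carry.

Replace U6 with a fixed cel-miR-39 spike added after the lysis reagent, and calculate copies from a mimic standard curve. Check that your digestion destroys free mimic, too, because RNase A cuts duplexes poorly at physiological salt. If it doesn't, try Benzonase with 1 to 2 mM magnesium. Moving the beads to a fresh tube at the last wash leaves behind mimic stuck to the plastic.

I'd believe loading if the pulsed signal sat several times above identically blocked unpulsed controls in all three preps, and at least 90% disappeared with detergent plus nuclease. If pulsing raises the vesicle-free signal, add 1 mM EDTA during the pulse and wash it out before digestion.

If the controls are clean but the gain stays small, try vesicles pulsed in suspension, without poly(A), and captured afterwards. Should that also be flat, I'd move to a cholesterol-conjugated mimic, or overexpress miR-146a in the MSCs if it must be inside the vesicles.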